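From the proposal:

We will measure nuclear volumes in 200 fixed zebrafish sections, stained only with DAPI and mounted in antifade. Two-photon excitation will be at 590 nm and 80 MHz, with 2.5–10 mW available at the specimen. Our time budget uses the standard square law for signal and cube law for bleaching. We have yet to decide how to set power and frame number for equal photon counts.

Reviewer's comment:

Bleed-through, the usual concern in outlining nuclei, needn't trouble you with a single stain.

I am less comfortable with a budget built on constants from other substances, because these pull every forecast towards the originals. Microbiologists meet this when an oxidant dose that only delays a broth culture leaves agar plates empty, probably because scattered cells cannot clear it collectively.

Your cube law comes from other fluorophores and will exaggerate the cost of power, committing you to needlessly slow scans.

For mounted DAPI at this wavelength, sparse evidence gives a bleaching exponent above 1 but not above 2, against about 1.7 for signal. Nobody knows why. Threefold power should mean 3–9 times faster fading, rather than 27, and similar bleaching per finished image.

Please add a pilot on fresh fields at 2.5, 5 and 7.5 mW, watching for saturation at the top. Tabulate fading rate divided by signal per frame, choose the quickest acceptable setting, and confirm that nuclear volumes agree at matched counts.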